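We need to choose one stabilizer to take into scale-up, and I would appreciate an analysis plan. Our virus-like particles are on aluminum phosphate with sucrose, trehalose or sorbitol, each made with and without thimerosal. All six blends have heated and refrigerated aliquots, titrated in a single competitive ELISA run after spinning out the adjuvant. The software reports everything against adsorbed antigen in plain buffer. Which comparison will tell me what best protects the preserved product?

Compare retention within each blend, using six separate references. Your current output could credit a stabilizer with protection that comes from the assay. Thimerosal is carried into the coated wells and can lower the signal ceiling and shift the slope, perhaps by damaging antibody or coating. The software interprets lost signal as antigen.

First, export the raw optical densities and fit each refrigerated blend independently with a four-parameter logistic against nominal antigen concentration. Overlay the pairs with and without thimerosal to see how their shapes differ.

Next, fit each heated aliquot with top, bottom and slope fixed to those of its refrigerated partner. Retention is 100 × partner EC50/heated EC50. Simply dividing the existing reported potencies may leave the shape error in place.

Before ranking, check that heated points follow the imposed curves. For each blend, establish the quantification limit and require 80–120% dilution recovery with relative standard deviations no higher than 20%.

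Finally, advance the thimerosal-containing blend with the highest retention. If the leaders differ by less than replicate scatter, retest them together.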